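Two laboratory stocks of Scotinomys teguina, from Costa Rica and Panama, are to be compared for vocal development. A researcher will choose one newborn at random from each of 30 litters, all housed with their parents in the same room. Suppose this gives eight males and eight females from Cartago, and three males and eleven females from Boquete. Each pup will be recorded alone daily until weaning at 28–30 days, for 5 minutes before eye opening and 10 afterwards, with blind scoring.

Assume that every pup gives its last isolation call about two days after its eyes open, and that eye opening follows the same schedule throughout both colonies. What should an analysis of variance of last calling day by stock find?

Last calling day is set here by two things: the age at which a pup opens its eyes and the interval from then until its final call. The interval is about two days for every pup, and eye opening follows the same schedule in both colonies. The two stocks therefore have the same expected last calling day.

The samples do differ in sex ratio, with females making up 50% of the Cartago pups and about 79% of the Boquete pups. That could create an apparent stock difference if females stopped calling at a different age, in which case about 29% of the gap between the sexes would carry into the comparison. However, the stated schedule and two-day interval apply to males and females alike, so there is no gap to carry over.

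Taking one pup per litter gives 30 independent observations, and the shared room and blind scoring treat the stocks equally. Recordings lengthen at the same developmental stage in both, and they continue until weaning, well after eye opening, so each pup's last calling day falls within the study.

With 16 and 14 pups, the analysis has 1 and 28 degrees of freedom. The means should differ only through sampling variation, giving a small F ratio, with the usual 5% chance of a false positive. The analysis should find no significant difference between stocks, with both ceasing isolation calls about two days after eye opening.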